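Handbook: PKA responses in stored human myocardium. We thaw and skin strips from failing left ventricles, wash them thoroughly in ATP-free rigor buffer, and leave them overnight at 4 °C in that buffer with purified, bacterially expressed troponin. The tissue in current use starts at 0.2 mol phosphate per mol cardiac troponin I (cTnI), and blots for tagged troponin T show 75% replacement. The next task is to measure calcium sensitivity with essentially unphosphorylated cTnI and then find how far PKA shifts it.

1. Estimate the baseline by ordinary dilution. Phosphorylation after exchange is (1 − f) × P, where f is the fraction replaced and P is the starting level. Here, 0.25 × 0.2 gives 0.05 mol Pi/mol, which meets the target of less than 0.1.

2. Confirm the exchange buffer in your record, because it is why this estimate holds. Dilution can badly underestimate phosphorylation when freshly skinned muscle spends the night with ATP, probably because retained kinases act on the incoming troponin. Such preparations may need lambda phosphatase after exchange. Our strips are washed and exchanged without ATP, so any surviving kinase has no phosphate donor. The native cTnI also contributes very little phosphate.

3. Wash out unbound troponin and mount the strip as usual, without phosphatase treatment. There is almost nothing to remove from cTnI, and the enzyme would also dephosphorylate myosin-binding protein C, troponin T and the regulatory light chain, altering the preparation needlessly.

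4. Transfer the strip to relaxing solution, set sarcomere length and record the force–pCa curve. Fit pCa50, the pCa giving half-maximal force, as the baseline measure of calcium sensitivity.

5. Apply PKA and repeat the curve at the same sarcomere length, since length itself affects sensitivity. Subtract the strip's own baseline pCa50 from the new value. Carry a companion strip through the same schedule without PKA to reveal any drift.

6. Finish with the routine Phos-tag Western blot to document that PKA worked. Calculate mol Pi/mol as (1P + 2 × 2P)/(0P + 1P + 2P), using the intensities of the bands with zero, one and two phosphates. Report the values for treated and companion strips alongside the paired shift and the fraction exchanged.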